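Enzyme screens are meant to find better producers of RNA. Candidates usually get the slightly alkaline buffer developed for the standard T7 enzyme, although some peak sharply in mild acid and so appear feeble. The general difficulty is that a result obtained at one borrowed setting says little about performance even a short distance away.

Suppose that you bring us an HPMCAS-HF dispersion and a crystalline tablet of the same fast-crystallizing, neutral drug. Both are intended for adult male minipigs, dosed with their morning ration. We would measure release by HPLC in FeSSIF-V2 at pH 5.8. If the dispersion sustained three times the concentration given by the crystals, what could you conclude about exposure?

You would know which product wins at 5.8. Candidates with different working ranges can change places when conditions move, and our medium, like the T7 buffer, was designed for something else, namely the human gut. Here the error would run towards optimism. HPMCAS-HF can release well at 5.8 yet poorly at 5.0–5.5, within the reported intestinal range of fed cynomolgus monkeys. Crystallization in the undissolved matrix probably explains the lower, much later exposure possible in that species. The evidence is thin, and for minipigs this is only a suspicion.

Before claiming an advantage, obtain fed intestinal pH values for your animals. We recommend testing both products at 5.0, 5.5, 5.8 and 6.0, extended to cover those values, for five hours, followed by diffraction of the residues. Release no better than crystalline solubility at a relevant pH, together with new crystals, is a warning. Settle it with a fed/fasted crossover of both products, sampled to 48 hours.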